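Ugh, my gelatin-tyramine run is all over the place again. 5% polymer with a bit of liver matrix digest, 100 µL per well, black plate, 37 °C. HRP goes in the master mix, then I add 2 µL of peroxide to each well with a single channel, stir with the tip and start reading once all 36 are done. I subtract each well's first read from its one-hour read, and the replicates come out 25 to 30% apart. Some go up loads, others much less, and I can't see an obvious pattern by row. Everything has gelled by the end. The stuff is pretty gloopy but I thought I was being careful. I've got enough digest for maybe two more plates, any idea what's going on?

Most likely, 2 µL isn't mixing into that viscous solution before it gels locally. The staggered start adds to it, because wells react for different times before your first read, so you subtract real signal.

- Add 10 µL of fivefold weaker peroxide to 90 µL of slightly stronger mix, by multichannel, and mix briefly without making bubbles.
- Read the baseline before adding peroxide, then start and read one column at a time.
- Keep everything at 37 °C and reverse pipette, since cooling gelatin thickens.

First, check your existing raw one-hour values. If they agree, the subtraction is the culprit; if they scatter, suspect mixing or bubbles. Then practice on six wells without digest, aiming for under 10% variation. If they set while you're mixing, halve the HRP.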